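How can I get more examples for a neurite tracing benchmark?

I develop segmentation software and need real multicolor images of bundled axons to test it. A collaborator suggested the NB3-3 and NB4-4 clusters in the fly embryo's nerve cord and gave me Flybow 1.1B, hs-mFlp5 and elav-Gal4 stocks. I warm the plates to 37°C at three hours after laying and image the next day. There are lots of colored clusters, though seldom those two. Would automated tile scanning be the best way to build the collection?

The detail that stands out is your three-hour shock, because both targets come from neuroblasts that delaminate late. You might expect a color chosen early in the neuroectoderm to be handed down to any neuroblast. With these stocks, however, the switch seems to happen once the neuroblast has moved inside, frequently after it has divided. Your pulse favors early neuroblasts, and faster scanning would mostly find more of those.

1. Let the flies lay for one hour at 25°C, so the embryos are close in age.
2. Give your main batch its only shock at stage 11, roughly 6–7 hours after laying. Confirm the stage under a microscope.
3. Shock a separate batch at stages 5–8, roughly 2.5–3.5 hours. It provides a comparison and supplies any early lineages you want in the benchmark.
4. Begin with 28 minutes for sealed agar plates in a 37°C water bath, and shorten this if colored clusters run together.
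5. Slow further recombination at 14.5°C. The main batch stays there for 20 hours, followed by 2 hours at 25°C to strengthen fluorescence. The early batch stays for 16–18 hours, followed by 5.5 hours at 25°C.
6. Acquire live images at stages 16–17. Include the default GFP channel, which shows where each cluster sits in the cortex and neuropil.
7. Name clusters from their positions and axon routes, and log which batch produced them.

The mechanism is deduced from the clones people obtain, and the windows may not be the best possible. Your log will show whether the change is helping. If either target remains uncommon, nudge the shock toward its delamination time before buying more microscope hours.

Take care with your annotations too. First-born cells often miss the color switch, so a correct tracing may contain fewer cells and branches than a published dye-filled lineage. Use those references to note omissions, but score the software against what is actually labeled. Whole lineages would require DiI labeling of single neuroectodermal cells.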